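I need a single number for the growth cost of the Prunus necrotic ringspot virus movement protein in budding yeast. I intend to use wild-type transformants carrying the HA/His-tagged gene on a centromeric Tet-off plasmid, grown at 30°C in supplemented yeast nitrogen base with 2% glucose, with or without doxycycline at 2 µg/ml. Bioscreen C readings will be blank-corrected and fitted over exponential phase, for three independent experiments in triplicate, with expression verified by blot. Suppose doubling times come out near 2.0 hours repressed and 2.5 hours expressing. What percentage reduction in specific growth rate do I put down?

Doxycycline is present only in the repressed cultures, so the comparison changes the drug as well as expression. It could matter if it slowed growth, for example by inhibiting mitochondrial translation, which would make the protein's cost look smaller. However, 2 µg/ml is a routine Tet-off dose with negligible effect on yeast growth, and cells in 2% glucose are mainly fermenting. The repressed culture is a sound baseline, with the same plasmid burden and medium.

Specific growth rate is ln 2 divided by doubling time. That gives 0.347 per hour when repressed and 0.277 per hour when expressing, so the reduction is 1 − (2.0/2.5) = 0.20. The 25% obtained from 0.5/2.0 is the increase in doubling time, which is a different quantity.

Put down a **20% reduction in specific growth rate** relative to the repressed control. For its uncertainty, average the triplicates within each experiment, calculate the reduction for each, and give the standard deviation of those three values.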